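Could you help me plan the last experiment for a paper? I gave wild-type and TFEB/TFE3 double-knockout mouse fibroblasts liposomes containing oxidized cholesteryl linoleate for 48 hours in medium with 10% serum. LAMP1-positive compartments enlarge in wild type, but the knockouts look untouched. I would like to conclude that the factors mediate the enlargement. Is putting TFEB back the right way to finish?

Find out whether the lipid got in first. These knockouts can take up less even when well fed, accumulating less dextran and no detectable extra cholesterol from liposomes. Rescue might therefore just restore delivery. Other labs have had mixed results, so test your own pair.

1. Try half, one, two and four times your dose, with matched vehicle, at 2, 6 and 48 hours. Go higher in knockouts if tolerated.
2. Wash, measure total cholesterol per milligram of protein, and subtract the vehicle value to obtain load. Add a short dextran pulse, and check that labeled lipid reaches lysosomes.
3. Pick separate doses that give both lines the same loads at 48 hours. Check vehicle toxicity, and keep your original comparison.
4. Repeat the imaging, remeasure load, and fit area = genotype + load + genotype × load across the overlap.

Separate curves support your interpretation, especially if wild type shows nuclear translocation and target induction. A single curve suggests failed delivery. If the loads never overlap, leave mediation unresolved and try depleting the factors acutely after loading.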